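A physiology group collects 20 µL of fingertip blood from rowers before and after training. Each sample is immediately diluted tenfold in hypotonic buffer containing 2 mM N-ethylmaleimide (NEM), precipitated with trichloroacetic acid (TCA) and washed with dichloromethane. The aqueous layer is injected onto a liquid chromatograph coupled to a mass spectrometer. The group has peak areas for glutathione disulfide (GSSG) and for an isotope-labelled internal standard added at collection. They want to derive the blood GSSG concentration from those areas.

The usual approach is to wash out NEM with dichloromethane and read the samples against a calibration line. Its flaw appears when the signal is an enzyme rate, so begin with how the signal arises.

In glutathione reductase cycling, the blank-corrected rate is v = a × k × C, where C is GSSG concentration, k is the uninhibited response and a is the fraction of enzyme activity remaining. When extract makes up about a third of the reaction, dichloromethane washing brings a down to roughly one half, probably through dissolved solvent. Unextracted standards then give answers about twofold low. That situation calls for three five-volume washes with 1-octanol, which leave the rate nearly intact.

Here, however, the extract goes into a chromatograph. No reductase takes part, so the factor a never enters. Peak area is proportional to the amount injected, and losses shared by GSSG and its labelled form cancel in their ratio, R. This gives R = mC + b, and the group can proceed as usual.

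1. Keep the immediate NEM treatment, which prevents reduced glutathione from oxidizing during handling. Add TCA after two minutes, because prolonged NEM exposure slowly modifies GSSG.
2. Centrifuge, wash the supernatant with dichloromethane as before, and keep the upper aqueous layer.
3. Process a blank and GSSG standards in the same way, with the same amount of internal standard.
4. Divide each GSSG peak area by its internal standard area to obtain R.
5. Fit R against the standard concentrations to obtain m and b, and confirm that the samples lie within the linear range.
6. Calculate C = (R − b)/m. If the standards represent diluted lysate, multiply by ten to obtain the blood concentration.
7. Check replicate precision and spike recovery.

The rowers' results need no correction for enzyme inhibition, and the solvent can stay as it is.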